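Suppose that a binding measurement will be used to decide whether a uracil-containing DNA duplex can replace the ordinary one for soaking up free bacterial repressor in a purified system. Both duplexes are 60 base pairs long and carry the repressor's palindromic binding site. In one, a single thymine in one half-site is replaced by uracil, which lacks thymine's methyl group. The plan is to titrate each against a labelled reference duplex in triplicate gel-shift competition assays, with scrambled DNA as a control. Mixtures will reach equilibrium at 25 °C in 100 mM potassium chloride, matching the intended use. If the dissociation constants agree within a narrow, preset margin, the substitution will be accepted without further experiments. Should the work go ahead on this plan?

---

Replacing thymine with uracil preserves pairing with adenine but removes a methyl group from the major groove, where repressors often read their sites. Could that weaken binding? It could, since at 25 °C a loss of just 0.4 kilocalories per mole doubles the dissociation constant. But a duplex that binds half as tightly needs twice the free concentration to displace the same amount of reference, which is exactly what these titrations measure.

Might the palindrome hide the damage, with the intact half-site holding the protein in place? A dimer would keep one normal set of contacts, so the effect could be smaller than if both halves were changed. Yet the duplex intended for use has that same intact half-site. How much repressor remains free depends on the concentrations and the affinity of the whole site, so any compensation in the assay will also operate in use.

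What if binding is so tight that both duplexes merely appear equal? That would worry me in a direct titration, where the curve can end up counting molecules. Here, however, the repressor divides itself between competitor and reference according to their relative affinities, even when nearly all of it is bound. A weaker duplex still competes less well. The scrambled control shows how much displacement comes from nonspecific binding, and because the visible complex always contains the same reference DNA, losses during electrophoresis should affect both comparisons alike.

Is there anything that could separate the measurement from the application? In cells or extracts, uracil-DNA glycosylase could remove the base and spoil the site, but a purified system gives me no reason to expect that enzyme. Salt and temperature match the intended use, and the mixtures reach equilibrium, so the comparison should carry over.

I am confident that agreement within the narrow, preset margin would justify the substitution, because the assay measures the property that the duplex is needed for. The work should go ahead as planned.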